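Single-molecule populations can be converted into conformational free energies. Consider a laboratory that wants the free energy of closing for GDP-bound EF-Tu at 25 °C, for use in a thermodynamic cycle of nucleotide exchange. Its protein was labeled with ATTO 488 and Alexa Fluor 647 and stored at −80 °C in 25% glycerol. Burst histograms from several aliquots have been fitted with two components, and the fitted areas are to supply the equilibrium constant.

The storage history deserves attention before the fit does. Freezing and thawing this labeled protein can generate molecules with efficiencies of 0.9–1, even when freezing is rapid. The relation E = 1/[1 + (R/R₀)⁶], with R₀ = 53 Å, puts the open state (62 Å) at about 0.28 and the compact state (41 Å) at about 0.82. A two-component fit can therefore assign the spurious molecules to the compact area.

For a true compact fraction p, the free energy of closing is ΔG = −RT ln[p/(1 − p)], where R now denotes the gas constant. An artifactual fraction f replaces p with f + (1 − f)p. As an arithmetic example, p = 0.10 corresponds to +5.4 kJ/mol, whereas adding f = 0.10 gives an apparent 0.19 and +3.6 kJ/mol. That error passes into the cycle. No standard correction exists, because the effect is erratic and its cause, frequency and size are unsettled. Truncation at 0.9 also discards true compact events.

The remedy is to obtain p from protein that has never been frozen after labeling.

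**Preparation.** Label small amounts, ideally of recently purified protein, just ahead of each session. Store them on ice away from light and measure soon, freezing only a spare supply.

**Equilibration.** Combine 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C. Measure at 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA.

**References.** Collect fresh histograms with GDP and with a nonhydrolyzable GTP analog.

**Acceptance.** Run GDP first in every session and for every thawed aliquot. Among doubly labeled molecules, any excess above E = 0.9 relative to the reference must stay within the scatter of fresh replicates. Otherwise, label again. This test also governs unfrozen material, whose shelf life is unknown.

**Replication.** Verify that the analog still favors the compact state, then calculate ΔG from at least three measurements spanning two purifications.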